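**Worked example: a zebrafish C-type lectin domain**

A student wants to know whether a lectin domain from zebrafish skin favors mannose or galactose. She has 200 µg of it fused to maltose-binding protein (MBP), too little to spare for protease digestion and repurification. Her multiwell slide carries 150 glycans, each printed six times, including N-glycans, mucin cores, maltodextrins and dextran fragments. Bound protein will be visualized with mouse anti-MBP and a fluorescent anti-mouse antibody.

This fusion contains two sugar-binding proteins, and the scanner cannot tell them apart. MBP will attach to the maltodextrins and possibly the dextran fragments unless it is occupied by a strong competitor. The student should use **maltotriose**.

Maltose is the intuitive choice, since 10 mM stands four orders of magnitude above its Kd of about 1 µM. Nevertheless, it can leave the tag on maltotriose and longer chains. These are tighter ligands, and antibody-linked proteins can probably engage several at once. With a Kd of about 0.16 µM, maltotriose supplies six times the competition.

**Binding.** Supplement TBS, pH 7.4, with 0.1% BSA, calcium for the C-type domain and **10 mM maltotriose**. Combine the fusion with both antibodies in this buffer, wait 15 minutes, and incubate the mixture in a well. Any antibody applied later must also contain maltotriose.

**Washing.** Add **1 mM maltotriose** to all wash solutions. Rinse twice with buffer plus 0.01% Tween-20, rinse once without Tween, and centrifuge the slide dry for scanning.

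**Controls.** In parallel, load two wells with MBP at the fusion's molar concentration and with the same antibodies. Treat one as above and withhold maltotriose from the other. Successful blocking turns bright maltodextrin spots blank, and the longer chains deserve the closest look. Establish separately that the antibody sees ligand-occupied MBP, since failed detection would also give a blank well.

**Adjustment.** Experience with this procedure is limited to PBS, and the wash concentration is less secure than the binding concentration. If the blocked control retains signal, increase maltotriose in the rinses or dilute the protein.

**Interpretation.** A ligand must be positive at all six positions and negative in the blocked control. Binding to mannose or galactose structures is expected to remain detectable, so the student's question can be answered. She cannot rule out glucose or α-glucan recognition, which maltotriose might inhibit. That would take a differently tagged construct or enough material to tolerate cleavage losses.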